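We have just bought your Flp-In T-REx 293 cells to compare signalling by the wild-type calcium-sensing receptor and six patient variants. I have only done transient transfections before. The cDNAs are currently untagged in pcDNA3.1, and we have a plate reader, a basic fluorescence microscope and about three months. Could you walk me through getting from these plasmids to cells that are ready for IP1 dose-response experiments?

Make inducible pools, allowing about ten weeks.

1. Subclone into pcDNA5/FRT/TO and sequence. Add FLAG after the signal peptide to measure surface expression.

2. Meanwhile, expand cells in 15 µg/mL blasticidin and 100 µg/mL Zeocin, and run a hygromycin kill curve.

3. Cotransfect pOG44 and each construct at 9:1 without Zeocin, including empty-vector and no-pOG44 controls.

4. After 48 hours, split sparsely and select with blasticidin and hygromycin (typically 100 to 200 µg/mL) for two to three weeks.

5. Pool colonies, confirm Zeocin sensitivity and freeze stocks.

6. Induce overnight with 1 to 1,000 ng/mL tetracycline, comparing surface expression by ELISA. Also image FLAG and nuclear staining alongside parental cells, since some receptors express unevenly despite single-site integration and ELISA gives only the average. If patchy, sort or clone, then recheck.

7. Measure IP1 across 0.1 to 10 mM calcium in lithium-containing, phosphate-free buffer, accounting for any calcium already present.

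Check now that your reader supports HTRF; otherwise, use an IP1 ELISA.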